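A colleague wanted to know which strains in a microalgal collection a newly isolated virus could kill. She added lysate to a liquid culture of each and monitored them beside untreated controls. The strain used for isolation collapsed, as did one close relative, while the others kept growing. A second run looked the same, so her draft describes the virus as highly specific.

Her conclusion holds only for liquid culture. Strains that keep growing there can be cleared by the same virus in soft agarose, and repeating the flasks cannot expose that. Plates occasionally miss lysis too, so she should test every strain both ways, with shared lysate, starters, light and temperature. She should spot 3 µl in duplicate on growing cells in 0.15% agarose, read clearing after seven days, and follow parallel flasks for about fifteen. Disagreements need a dilution series to check for discrete plaques. The draft should then report each format separately.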